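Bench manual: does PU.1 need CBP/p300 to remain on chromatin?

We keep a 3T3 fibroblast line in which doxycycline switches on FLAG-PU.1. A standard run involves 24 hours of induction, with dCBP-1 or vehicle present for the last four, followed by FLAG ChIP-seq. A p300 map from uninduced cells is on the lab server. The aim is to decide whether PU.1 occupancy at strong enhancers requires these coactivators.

1. Rehearse the run and immunoblot nuclear FLAG within the detector's linear range. Identical doxycycline does not guarantee identical PU.1, since four hours of degrader can be enough to elevate a transgene. This is known from only one line, which is why we measure it.

2. Give the degrader arm its own dose if the bands differ. For excess protein, try 25%, 50%, 75% and 100% of the usual doxycycline, then refine until FLAG equals vehicle. Spend your effort here. Below saturation, signal roughly equals a constant times abundance times binding per molecule, so doubled protein would cancel halved binding.

3. Carry out ChIP at the selected doses, rechecking FLAG and coactivator depletion in those same cells. Neither spike-in scaling nor agreeing replicates rules out an expression difference, and dividing by FLAG intensity assumes a linearity you have not established.

4. Evaluate p300-rich and p300-poor regions separately, because pooling can obscure a selective loss.

5. Seek confirmation with the catalytic inhibitor A-485. Blot again, as inhibition may also alter expression.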